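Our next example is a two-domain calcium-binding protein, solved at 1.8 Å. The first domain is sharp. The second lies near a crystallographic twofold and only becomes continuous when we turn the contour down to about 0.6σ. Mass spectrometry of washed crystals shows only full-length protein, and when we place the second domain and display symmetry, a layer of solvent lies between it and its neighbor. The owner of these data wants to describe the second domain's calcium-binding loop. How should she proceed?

Ask first why the density is faint. Sometimes a whole molecule is present at only a fraction of its sites, say a third, and shares space with its symmetry mate. You then see two images at once, and it pays to pull them apart by building in an artificial, larger cell.

Now look at our packing. There is solvent between the domain and its neighbor, so nothing is superimposed. The chain is also intact, which means every sharp first domain brings a second domain with it. We are looking at ordinary mobility, and enlarging the cell would only add model bias.

She should therefore stay in the measured cell and leave the occupancy at one. She assigns each domain its own TLS group, refines restrained B factors, and expects higher values in the second domain. A mildly blurred map may help her follow the backbone. She builds the loop as far as the density allows, checks the calcium coordination distances and an omit map, and watches R-free. Any residues she cannot see, she reports as disordered.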